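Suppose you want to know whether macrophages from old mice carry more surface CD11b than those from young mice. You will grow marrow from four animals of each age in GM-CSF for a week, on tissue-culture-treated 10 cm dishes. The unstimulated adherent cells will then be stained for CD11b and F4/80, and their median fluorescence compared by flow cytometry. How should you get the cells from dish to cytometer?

These macrophages grip treated plastic so firmly that a longer, warmer digestion is tempting. However, Accutase for 5 minutes at room temperature and then 10 minutes at 37°C shifts CD11b intensity somewhat relative to a cold, enzyme-free harvest. Part of the apparent phenotype would then come from handling. Epitope cleavage and internalization are both possible explanations.

Instead, digest with Accutase for 10 minutes entirely at room temperature, and gently scrape off whatever remains. Keep to both the time and the temperature. CD11b intensity will be comparable to that of cells harvested with EDTA.

The agreement does not extend to every marker, since F4/80 still differs moderately. Harvest parallel dishes with EDTA for 15 minutes on ice, scrape them, and compare each marker within matched live-cell gates. A gap beyond replicate variation reveals dependence on the harvest without identifying the true value, for the EDTA method requires heavy scraping and leaves only about 70% of cells alive.

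Record yield and viability, and compare the age groups using the room-temperature harvest throughout.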